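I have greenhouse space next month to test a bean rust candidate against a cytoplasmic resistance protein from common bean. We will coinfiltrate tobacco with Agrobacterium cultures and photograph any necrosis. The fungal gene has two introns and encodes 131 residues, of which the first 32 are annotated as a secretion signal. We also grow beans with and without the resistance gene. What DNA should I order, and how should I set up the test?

Most people would order residues 33 to 131 and test that alone. However, green leaves would then tell you little. A predicted signal peptide this long may include residues the effector needs, and a handful can separate strong necrosis from no response. Ordering only for a full-length test has its own risk, since some effectors go undetected until the signal peptide is removed.

Instead, order the coding sequence for all 131 residues and the stop codon, without the introns. You can derive every shorter form from it by PCR.

Before designing primers, compare at least two cleavage predictors. Be wary whenever they differ or place the site beyond about residue 30, as your annotation does.

Next, make proteins starting at residues 1, 21, 27 and 33, and one for any other predicted boundary. For a deletion of k residues, the retained sequence starts at coding nucleotide 3k + 1. Your three truncations therefore need a start codon ahead of nucleotides 61, 79 and 97, and each runs through the native stop. If you can afford just two constructs, choose the intact protein and the one starting at residue 21 or 27.

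Use a single vector throughout. Infiltrate every form both with and without the resistance gene, and include an established recognised pair to show that the leaves can respond.

Count the candidate as recognised if any form repeatedly causes necrosis only when the resistance gene is present. A stronger response from the intact protein than from the shortest suggests excessive trimming. One silent construct is never grounds for rejection. Where feasible, take negatives into both bean lines, which may show a faint reaction absent in tobacco.

This advice rests on very few effectors, so your own comparison must decide which lengths work. Whichever succeeds, the natural cleavage site will remain unproven.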